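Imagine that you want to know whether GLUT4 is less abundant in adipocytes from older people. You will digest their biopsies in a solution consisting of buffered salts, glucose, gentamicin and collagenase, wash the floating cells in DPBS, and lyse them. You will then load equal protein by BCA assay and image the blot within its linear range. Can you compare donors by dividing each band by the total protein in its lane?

Yes, you can. That calculation goes wrong when adipocytes are isolated with bovine serum albumin, which can outlast repeated washing and be counted as cellular protein. The lanes are then underloaded even though they look fine, and certain antibodies show a false band near 60 kDa.

But look at our ingredients. Neither the digest nor the wash contains BSA, so there is none to carry into the lysate. Load by BCA, divide GLUT4 by total lane protein, and compare the age groups as planned.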